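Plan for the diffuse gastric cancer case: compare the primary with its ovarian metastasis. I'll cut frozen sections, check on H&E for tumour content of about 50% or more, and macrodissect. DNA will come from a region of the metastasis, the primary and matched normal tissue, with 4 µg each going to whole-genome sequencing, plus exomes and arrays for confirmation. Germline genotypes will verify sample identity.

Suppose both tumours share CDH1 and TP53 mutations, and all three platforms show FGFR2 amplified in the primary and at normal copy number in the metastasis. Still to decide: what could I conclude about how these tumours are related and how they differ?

Let's first ask whether we could miss an amplification through dilution, since ovarian metastases of diffuse gastric cancer can be rich in stroma. At 50% tumour content, ten FGFR2 copies per cancer cell would average six, against a normal two. Even if histology overestimated purity and it were only 20%, we would see about 3.6. Sequencing at roughly 30-fold depth across a large amplicon detects that easily, and the shared mutations give us an independent check that tumour DNA is present. Dilution is therefore an unlikely explanation.

Next, how much have we sampled? At about 6 pg per diploid cell, 4 µg represents roughly 700,000 cells, whereas a mass several centimetres across contains billions. All three platforms examine the same region, so their agreement confirms the measurement without extending its reach. Ten copies in 5% of the cancer cells would give only about 2.2 overall, and an amplified patch elsewhere would be invisible. That limits a claim of complete absence, but the dominant populations we sampled would still differ.

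Finally, could the shared mutations mislead us about ancestry? A CDH1 variant could be inherited, but our matched normal settles that. A TP53 hotspot could recur by chance, but identical somatic changes in both genes are very unlikely to, and the genomes should supply many shared passenger mutations as confirmation.

Provided the shared variants are somatic, we can conclude that the tumours have a common clonal origin and have since diverged, with FGFR2 amplified in the sampled primary but not the sampled metastasis. Most simply, CDH1 and TP53 changed early, and the amplification arose in a branch that did not seed this deposit, although later loss remains possible. We cannot date it relative to dissemination, and we should not assume that the metastasis shares the primary's potential FGFR2 dependence. FISH on further blocks would extend the finding to the wider lesions.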